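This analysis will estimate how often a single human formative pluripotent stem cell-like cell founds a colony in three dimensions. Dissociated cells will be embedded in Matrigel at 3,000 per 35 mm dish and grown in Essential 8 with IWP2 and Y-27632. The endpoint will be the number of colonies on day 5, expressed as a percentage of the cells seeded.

Cells embedded this sparsely in this medium die despite Y-27632, so the estimate could understate a healthy line's ability. The primary condition will therefore contain 1% human serum albumin alongside 10 µM Y-27632 and 2 µM IWP2 for all five days. Albumin raises survival to roughly the level obtained with CloneR. Because results differ between labs, we will compare triplicate dishes with and without albumin, calculating efficiency as 100 × colonies / cells seeded. We will report both values and retain albumin for later work unless both conditions clone well.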